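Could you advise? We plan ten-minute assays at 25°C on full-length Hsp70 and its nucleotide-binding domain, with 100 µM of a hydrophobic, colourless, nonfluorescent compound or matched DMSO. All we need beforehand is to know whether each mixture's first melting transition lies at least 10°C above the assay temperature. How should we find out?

Optical interference is the usual worry, but your compound neither absorbs visible light nor fluoresces.

Comparing compound with solvent on two constructs does resemble a risky kind of site mapping, in which an effect common to many additives is read as specific. A detergent can give a 1–2°C shift that disappears with a domain, probably through weak hydrophobic contacts. Reports are mixed and shifts go either way, so anyone assigning a site should check concentration-matched detergent on each construct and demonstrate saturation independently.

That mistake, however, requires a claim about why the temperature moved. You ask only where it ends up, and a nonspecific degree counts as much as a specific one. Run ordinary dye-based melts in triplicate in your assay buffer, and accept each mixture whose first transition is at 35°C or above.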